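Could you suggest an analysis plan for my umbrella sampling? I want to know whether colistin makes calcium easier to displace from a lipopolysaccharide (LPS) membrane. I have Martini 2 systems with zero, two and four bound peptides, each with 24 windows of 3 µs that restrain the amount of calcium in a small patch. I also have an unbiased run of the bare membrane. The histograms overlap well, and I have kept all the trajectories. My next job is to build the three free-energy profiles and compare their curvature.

Check every window for freezing before you compare anything. In Martini 2, depleting calcium can freeze the nearby LPS sugars, ions and water, even without peptide. Colistin brings this on at milder depletion, so a loaded membrane may give a steeper profile even if the peptide really eases displacement. Overlap will not warn you, because frozen windows can look converged.

1. Put all windows on the scale ξ = N/(πr²), where N is the smoothly switched calcium count in your membrane-spanning cylinder. A radius near 1.2 nm covers a small peptide aggregate. Count phosphates too, as they tend to leave with the calcium.

2. Average separate lateral density maps of calcium, LPS core and headgroup-region water over each window's final microsecond. Moving beads blur, while frozen beads leave sharp spots. Give water the most weight, since LPS is slow anyway.

3. For that same microsecond, calculate each lipid A phosphate's root mean square fluctuation, RMSF = √⟨|x − ⟨x⟩|²⟩. Plot the average against ξ for each loading.

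4. Using your unbiased bare membrane as the baseline, find where RMSF falls and the maps sharpen. Compare early and late blocks to see when this develops.

5. Now build the profiles and shade the frozen ranges. Fit F = k(ξ − ξ₀)² + c near each minimum, where ξ₀ is the preferred calcium density and smaller k means easier displacement.

6. Interpret differences only where all three systems stay mobile. If there is no such range, or stiffening tracks freezing, report that the effects cannot be separated.

7. Test the direction atomistically, with and without colistin, using the same diagnostics.

The evidence is limited to one membrane composition. Freezing is only a suspected artifact, since polymyxins also order real LPS, and keeping to mobile windows is a precaution rather than a validated correction.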